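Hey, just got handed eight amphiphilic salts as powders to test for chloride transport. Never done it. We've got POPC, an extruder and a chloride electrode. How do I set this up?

Start with a chloride/nitrate exchange assay, which follows chloride leaving the vesicles.

1. Prepare 489 mM NaCl and 489 mM sodium nitrate, each in 5 mM phosphate at pH 7.2.
2. Evaporate about 30 mg of POPC from chloroform and dry under vacuum for at least four hours. Vortex with 1 mL of the chloride buffer.
3. Freeze and thaw nine times, rest for 30 minutes, then extrude 25 times through a 200 nm membrane.
4. Dialyse overnight against the nitrate buffer, then dilute with it to 1 mM lipid. This gives about seven 5 mL runs, so scale up for repeats.
5. Calibrate the electrode with chloride standards in nitrate buffer.
6. Make 10 mM compound stocks in DMSO, since some amphiphiles appear inactive when added from plain water. Methanol is a good alternative. Mostly aqueous stocks sometimes work too, so compare solvents on a couple of your salts, and report stock solvent and concentration.
7. Stir 5 mL of vesicles, record a baseline, and add 25 µL of stock (5 mol%). After five minutes, add 50 µL of 10% Triton X-100 and take the reading two minutes later as 100%.

Convert voltages to concentrations before calculating efflux. Run DMSO blanks up to your largest addition and a known carrier first, and use vesicles within a few days.

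Repeat hits in triplicate at five or six loadings, and retry inactive salts at 20 mol% from DMSO. Amphiphiles can simply rupture vesicles, so check hits for calcein leakage. If any are chloride salts, subtract their contribution, measured without vesicles.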